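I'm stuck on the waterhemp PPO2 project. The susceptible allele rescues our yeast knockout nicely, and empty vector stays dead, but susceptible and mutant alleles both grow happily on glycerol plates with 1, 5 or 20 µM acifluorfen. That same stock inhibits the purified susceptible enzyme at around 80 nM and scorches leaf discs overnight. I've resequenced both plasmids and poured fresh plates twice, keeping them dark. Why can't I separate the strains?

My best bet is that too little acifluorfen reaches the enzyme. It is mostly ionised at ordinary plate pH, which limits entry, and yeast pumps out many herbicides. Plates can need hundreds of times the enzyme IC50 even at a favourable pH, so 20 µM may be too low. Your controls establish that the stock and complementation work, but potency in leaves says little about exposure inside yeast.

The next likeliest cause is excess PPO2. Yeast needs little haem, so a strong promoter or multicopy plasmid can leave enough activity even when most of the enzyme is inhibited. Darkness also works against you: leaf scorching comes from light acting on accumulated protoporphyrin, whereas your plates depend largely on starving cells of haem.

For the quickest test, pour synthetic glycerol plates buffered to about pH 3 and 6.5 with 0, 20, 100, 300 and 500 µM acifluorfen, keeping solvent constant and watching for precipitate. Acidify after autoclaving and cooling, since hot acid degrades agar, and check that both strains grow without herbicide at each pH. Pregrow in glycerol without haem supplements and spot tenfold dilutions from an OD600 of 0.1, since heavy inocula hide partial inhibition. Incubate duplicate sets in light and darkness. Include an oxyfluorfen series at about 0.1 to 20 µM, as this uncharged relative should enter more readily. Choose the pH separately for each herbicide, because acidity can strengthen one and weaken another. Inhibition at low pH or with oxyfluorfen would favour an uptake problem, while inhibition only in light would suggest that the drug was getting in but leaving enough haem synthesis.

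Meanwhile, move both alleles to a centromeric plasmid with a weak promoter, such as CYC1, and use the lowest expression that supports good growth of both. If the susceptible strain still grows, delete PDR1 and PDR3, or the pumps PDR5, SNQ2 and YOR1. Once it responds, compare full dose curves, each normalised to its own solvent control, because resistance mutations can reduce catalytic activity.

Even potent PPO inhibitors, such as the related fomesafen, may not stop yeast at either pH, and mutant growth says nothing about resistance while the susceptible strain grows too. If yeast remains uncooperative, complement an E. coli hemG mutant, an established system for waterhemp PPO2. I would also purify the mutant enzyme now and measure its IC50 beside the susceptible one, which tells you how much separation there is to find.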